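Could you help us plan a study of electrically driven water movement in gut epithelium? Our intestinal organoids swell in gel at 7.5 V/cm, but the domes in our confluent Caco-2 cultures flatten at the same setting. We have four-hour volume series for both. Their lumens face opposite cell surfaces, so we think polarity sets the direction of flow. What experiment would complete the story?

First find out whether the domes still flatten when their monolayer is stationary. In kidney cultures, field-driven migration turns inflation into deflation, possibly through rim failure. Both your structures could therefore be transporting inward. That evidence covers one line and one inhibitor, so test it in Caco-2.

1. Track flat monolayers at 7.5 V/cm. If they migrate, titrate LY294002 to stall them through partial PI3K inhibition. The kidney dose, about 25 µM, is only a starting point, and excess can reverse migration.
2. Remove drug-absorbing silicone stencils, pretreat for an hour, and maintain the dose during perfusion.
3. Image domes and their surroundings under field and sham conditions, with and without drug.
4. Define stationary from sham motion, blind to volume, using one cutoff throughout. Report moving domes separately.
5. Compare baseline-normalized volumes of stationary, stimulated domes with drug-treated shams.

If flattening becomes swelling as local speed falls, your polarity explanation loses its support. If it persists, rule out movement and leaks before concluding that flow is outward.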